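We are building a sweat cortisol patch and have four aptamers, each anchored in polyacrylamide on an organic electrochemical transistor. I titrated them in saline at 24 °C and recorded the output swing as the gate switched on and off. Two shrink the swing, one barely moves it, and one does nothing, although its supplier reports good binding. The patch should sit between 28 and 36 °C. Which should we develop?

These signals report a change in DNA shape, so they can disappear or flip with temperature while cortisol still binds. Warming probably changes the unbound fold, and hence whether binding compacts or extends the layer. The resulting capacitance change lets even neutral cortisol register in a dilute gel.

Keep all four for now.

1. Make three gels per aptamer, plus nonspecific DNA controls, with matched loading and buffer.
2. Hold them at 21, 25, 28, 32 and 36 °C, obtaining a stable blank swing, ΔV₀, at each.
3. Add ascending cortisol concentrations, waiting 15 minutes each, and keep the sign of R = ΔV − ΔV₀.
4. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free concentration and KD an apparent value.
5. Add temperatures around any null or reversal, and use calorimetry to see whether binding survives there.

Develop a candidate that stays strong with one sign from 28 to 36 °C. The evidence covers only two aptamers on one platform, so yours may never reverse.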